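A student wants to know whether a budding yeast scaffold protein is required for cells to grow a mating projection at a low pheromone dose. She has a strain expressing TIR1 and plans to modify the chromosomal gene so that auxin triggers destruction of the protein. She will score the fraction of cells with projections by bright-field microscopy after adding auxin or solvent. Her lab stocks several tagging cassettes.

**1. What would most people try first, and why might it mislead?**

They would choose a GFP-degron cassette, because loss of fluorescence is easy to check. However, the fusion may already be partly defective. If projection formation needs high scaffold activity, solvent-treated cells resemble depleted ones and the measured effect shrinks toward zero. This can happen even when degradation works and another readout responds to auxin.

**2. What should she build?**

She should fuse just a linker, a minimal degron and HA, since she does not need to image the scaffold. She can select with a separately expressed drug marker, genotype single colonies and follow depletion by HA immunoblot.

**3. How does she know the strain is suitable?**

She tests parent and tagged strain, with and without auxin, at that same pheromone dose in at least three biological replicates. With P for untreated parent, V for tagged with solvent and I for tagged with auxin, she seeks 1 − V/P near zero and no auxin effect on the parent, then reports 1 − I/V. This check matters because the evidence favouring small tags is limited, and they too can impair function.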